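Dear colleague,

Seeing fly larvae stay on yeast laced with Erwinia bacteria, you might call them indifferent. Yet they stay when the food sits on plain agar and leave when it sits on nutrient agar, probably because the bacteria need feeding to make their repellent.

Similarly, isolated mouse muscle stretched in a simple glucose and amino acid buffer can switch on growth signals without detectably making more protein. In complete medium it does both, possibly through better nutrition. In each case, plain surroundings conceal a real capacity.

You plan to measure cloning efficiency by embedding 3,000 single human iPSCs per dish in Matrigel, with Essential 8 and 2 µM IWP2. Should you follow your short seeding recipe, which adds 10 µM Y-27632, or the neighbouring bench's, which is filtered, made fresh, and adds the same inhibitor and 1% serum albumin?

Your short recipe is another spare environment, and those can hold performance below ability. Essential 8, lacking albumin, corresponds to the buffer, and colony formation to protein synthesis, so you risk calling a good line poor.

Take the second. Y-27632 alone may not save sparsely embedded cells, whereas with albumin survival can equal that in 10% CloneR. Whether albumin feeds or protects them is unknown. Use 100 mg per 10 mL for the first 24 hours, and continue IWP2 throughout. Experience elsewhere is mixed, so first run both recipes beside CloneR in triplicate, and count on day 5.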